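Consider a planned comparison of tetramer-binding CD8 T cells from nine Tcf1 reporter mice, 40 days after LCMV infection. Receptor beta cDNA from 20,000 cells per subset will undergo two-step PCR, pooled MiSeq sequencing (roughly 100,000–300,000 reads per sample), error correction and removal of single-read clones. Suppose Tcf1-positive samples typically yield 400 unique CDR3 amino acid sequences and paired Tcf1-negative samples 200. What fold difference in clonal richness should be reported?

I'm looking at a ratio of 400 to 200, so I need to know whether those counts reflect the cells or the sequencing. Bulk receptor sequencing is commonly applied to blood repertoires, where there are huge numbers of rare clones and more reads keep revealing more of them. Comparing raw counts relies on similar cell input and on enough depth to approach saturation. Here the input is matched at 20,000 cells, and tetramer-binding cells after infection are an expanded population of relatively few clones.

Could the threefold spread in reads still matter? I have roughly 5 to 15 reads per input cell and hundreds per detected clone on average. Even a clone represented by one cell should often clear the two-read threshold, although uneven transcript capture and amplification will lose some. For depth to create the difference, the Tcf1-negative libraries would have to be consistently shallower across nine mice and miss half their clones as a result. Nothing suggests that, and subsampling each pair to equal reads should change little.

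I also wonder about PCR errors, since dominant clones can generate false variants. Error correction and removal of single-read clones should eliminate most, and I see no reason for the remainder to add 200 sequences specifically to Tcf1-positive samples.

I would report about twofold greater clonal richness in Tcf1-positive cells, summarised from the within-mouse ratios and defined as unique CDR3 beta amino acid sequences detected per 20,000 sorted cells.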